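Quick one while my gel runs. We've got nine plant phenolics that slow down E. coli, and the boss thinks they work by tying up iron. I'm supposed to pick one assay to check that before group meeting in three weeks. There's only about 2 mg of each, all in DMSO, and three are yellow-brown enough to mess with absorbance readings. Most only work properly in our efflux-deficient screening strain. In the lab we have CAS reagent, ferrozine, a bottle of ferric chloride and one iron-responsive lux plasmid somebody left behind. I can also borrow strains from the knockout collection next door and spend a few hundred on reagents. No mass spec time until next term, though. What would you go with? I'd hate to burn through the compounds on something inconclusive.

I'd use the lux reporter in your efflux-deficient strain, with and without added iron. It asks whether cells are short of iron at inhibitory doses, whereas CAS and ferrozine only show test-tube chemistry.

- Identify the plasmid's promoter, since some iron-responsive ones also respond to other stresses. Validate it first with 200 µM dipyridyl, using chloramphenicol as a negative control.
- Run twofold dilutions around each MIC in 100 µL, with or without 100 µM fresh ferric chloride, at 1% DMSO. Triplicates starting at 200 µg/mL use about 0.25 mg.
- Follow light and OD, subtracting matching cell-free blanks. Check quenching by adding each colored compound to glowing cells and reading immediately.

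Induction as growth slows, with iron reversing both, supports your boss. Rescue alone is weaker, since iron can simply inactivate phenolics. Confirm positives by qPCR of entC and fhuA, because iron shortage should raise several Fur targets together. If the plasmid fails, substitute that qPCR.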